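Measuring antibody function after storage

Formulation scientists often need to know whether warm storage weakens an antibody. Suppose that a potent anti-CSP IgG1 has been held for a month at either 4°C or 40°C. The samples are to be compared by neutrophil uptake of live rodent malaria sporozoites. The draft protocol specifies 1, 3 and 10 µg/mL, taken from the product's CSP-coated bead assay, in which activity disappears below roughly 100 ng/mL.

The doses come from beads, but the targets are live parasites. Beads can understate potency so greatly that a few ng/mL suffices for sporozoite uptake. At µg/mL doses, even a substantially weakened sample could therefore appear intact, and direct killing may interfere. Both samples should instead be titrated in fivefold steps from 125 to 0.04 ng/mL. Because that range has only slender support, pilot it with the refrigerated sample against a no-antibody control. Move down if uptake stays high throughout, or up, with viability checks, if it is still increasing. Compare the samples around the midpoint.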